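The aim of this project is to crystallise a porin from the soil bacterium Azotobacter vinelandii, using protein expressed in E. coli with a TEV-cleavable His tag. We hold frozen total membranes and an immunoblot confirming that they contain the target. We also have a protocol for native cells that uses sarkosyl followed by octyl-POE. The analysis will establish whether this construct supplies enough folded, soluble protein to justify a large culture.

We will evaluate direct extraction of total membranes before rejecting the construct. Aliquots will receive 5% Elugent or 1% SB3-14, either immediately or after sarkosyl, and equivalent shares of every supernatant and pellet will be blotted. The native protocol alone could mislead us, since sarkosyl can render an E. coli-expressed porin unextractable. Insolubility after pretreatment will therefore not be scored as misfolding. As supporting evidence is limited, sarkosyl will stay if recovery is good. The selected detergent must also pass a TEV digestion test, which SB3-14 may fail.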